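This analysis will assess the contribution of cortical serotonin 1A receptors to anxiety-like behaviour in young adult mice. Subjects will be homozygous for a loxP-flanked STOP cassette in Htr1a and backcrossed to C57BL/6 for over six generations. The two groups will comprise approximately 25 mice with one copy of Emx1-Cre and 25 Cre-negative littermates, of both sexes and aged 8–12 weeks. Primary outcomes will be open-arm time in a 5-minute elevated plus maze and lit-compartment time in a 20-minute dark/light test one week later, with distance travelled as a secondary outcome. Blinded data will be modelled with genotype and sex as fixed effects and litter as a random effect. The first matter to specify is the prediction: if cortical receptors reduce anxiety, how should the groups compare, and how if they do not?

I'll start with what each mouse carries into the maze. A Cre-negative animal has grown up essentially without serotonin 1A receptors. Its Cre-positive littermate lost the STOP cassette embryonically in the Emx1 lineage, so serotonin released during handling and exploration can inhibit its cortical pyramidal neurons. That repair is permanent and will still be there a week later. Both animals lack raphe autoreceptors.

Could Cre itself make the mouse bolder? It would need to shift behaviour about as much as receptor restoration does, which I think unlikely for one copy of this generally well-tolerated driver, although this comparison alone cannot exclude it. I also note that the mouse regains receptors in the hippocampus and some pallial amygdala neurons, which broadens the meaning of "cortical" without changing the predicted direction.

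If these receptors reduce anxiety, I expect Cre-positive mice to spend more time in the open arms and lit compartment than Cre-negative littermates, with broadly similar distance travelled. If they do not, the groups should be similar, both retaining the knockout's anxious phenotype, or Cre-positive mice should spend less time there if the receptors promote anxiety. Similarity would mean that restoration in this lineage alone is insufficient.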